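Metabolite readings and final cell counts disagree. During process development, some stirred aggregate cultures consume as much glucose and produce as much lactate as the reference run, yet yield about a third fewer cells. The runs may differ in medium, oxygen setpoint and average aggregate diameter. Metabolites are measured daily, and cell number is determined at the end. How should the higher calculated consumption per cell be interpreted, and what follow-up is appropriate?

Treat the roughly 50% higher consumption per cell as apparent until you have checked the cell numbers. Metabolites reflect all the cells that were active throughout the run, whereas the final count includes only those that survived and were recovered. A true specific rate requires the integral of viable cell number over time.

I would suspect incomplete recovery first, especially if the low-yield runs have larger aggregates, which dissociate poorly and are lost on strainers. If these are pluripotent cells harvested by stirring in enzyme, the growth medium may also affect how many lyse. Viability can still look good, because lysed cells never reach the counter. Next is a different growth history, since a culture that grows early and then stalls or dies can consume just as much and finish lower. The third possibility is a real metabolic shift caused by low oxygen, hypoxic cores or the medium. The unchanged ratio of lactate to glucose does not exclude this, because it moves little in cells that are already highly glycolytic.

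Start with the existing data. Calculate daily consumption, correcting for feeds, sampling and each medium's starting composition, and plot yield against diameter, oxygen and medium. Consumption that rises early and then flattens suggests stalled growth, so check for glucose depletion or pH below about 6.8.

Then repeat a low-yield condition beside the reference, ideally with three vessels each. Take well-mixed daily samples with a wide-bore tip for imaging and DNA or nuclei counts on directly lysed aggregates, and measure LDH in the supernatant. At harvest, compare total DNA before dissociation, in the washed final suspension and on the strainer. Also count a pre-harvest sample digested gently in a tube for the same time. If it yields far more cells per mL of culture than a stirred harvest, suspect shear and test slower stirring during dissociation.

If biomass matches before harvest, improve dissociation or reduce aggregate size. If it plateaus or falls while LDH rises, feed more or harvest earlier. If consumption per viable cell per day remains higher, the metabolic difference is real. In that case, vary medium and oxygen independently at matched diameter, preferably below about 300 µm. Until then, avoid using glucose consumption to estimate cell number across these conditions.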